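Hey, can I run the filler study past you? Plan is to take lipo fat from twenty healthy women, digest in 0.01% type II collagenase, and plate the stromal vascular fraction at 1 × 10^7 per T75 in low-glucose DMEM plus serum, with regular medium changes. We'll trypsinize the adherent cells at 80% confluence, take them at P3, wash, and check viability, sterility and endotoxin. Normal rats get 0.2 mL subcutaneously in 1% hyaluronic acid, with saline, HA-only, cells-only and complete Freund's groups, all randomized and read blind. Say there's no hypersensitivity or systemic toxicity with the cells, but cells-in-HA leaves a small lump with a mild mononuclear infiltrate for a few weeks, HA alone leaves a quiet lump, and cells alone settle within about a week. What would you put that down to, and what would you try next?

I'd put it down to a mild rat response to human cells, prolonged because the HA holds them in place. The gel accounts for the lump, and the retained foreign antigen accounts for the infiltrate. Without gel, the cells are cleared quickly, so that site settles. A local response like this fits perfectly well with no hypersensitivity or systemic toxicity.

Could leftover blood cells from the fat be responsible? It's unlikely by P3. Medium changes remove nonadherent cells, and macrophages barely divide and tend to stay behind at trypsinization while the stromal cells expand many times over. Any trace remaining would add little to the human antigen already there.

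Next I'd compare human cells in HA with syngeneic rat stromal cells in HA, prepared the same way, keeping the HA-only group. Sample at about one, two and four weeks, staining for a human nuclear marker and rat CD3 and CD68. If the infiltrate tracks the human cells and largely disappears with syngeneic ones, you've confirmed a species mismatch response.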